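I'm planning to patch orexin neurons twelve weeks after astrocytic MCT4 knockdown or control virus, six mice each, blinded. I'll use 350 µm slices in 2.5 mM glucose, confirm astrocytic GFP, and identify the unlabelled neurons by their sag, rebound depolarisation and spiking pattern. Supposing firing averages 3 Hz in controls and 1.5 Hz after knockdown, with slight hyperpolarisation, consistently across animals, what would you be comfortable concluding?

If I imagine this result proving wrong despite good blinding and convincing GFP, the step I would go back to is cell identification, since neither control tells me what was patched. Melanin-concentrating hormone neurons are intermingled with orexin neurons and are usually hyperpolarised and nearly silent in slices. Including more of them in the knockdown group could mimic both findings.

How many would it take? To pull 3 Hz down to 1.5 Hz, roughly half the knockdown sample would have to be silent impostors, with almost none among controls, consistently across mice. Yet these neurons typically lack the sag and rebound being used for selection, and show marked spike adaptation. An occasional mistake is plausible, but that much one-sided error is not. Equal contamination would lower both means without producing the difference.

Could knockdown change the identifying features themselves? A slight hyperpolarisation is unlikely to erase them, particularly if I test from a common membrane potential and accept silent cells. If the most suppressed orexin cells were rejected, I would underestimate the effect. Biocytin filling and orexin staining of a subset would be reassuring, but the reading doesn't hinge on it.

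I also wonder about ATP from a whole-cell pipette, which could partly relieve a metabolic deficit. That would tend to shrink the difference, so it doesn't explain away the one observed.

I would be comfortable concluding that astrocyte-targeted MCT4 knockdown roughly halves spontaneous orexin neuron firing, with modest hyperpolarisation, in slices at 2.5 mM glucose, taking the construct as validated to lower MCT4, since GFP only shows transduction. That supports a role for astrocytic MCT4 in sustaining their activity. Reduced lactate delivery is the likeliest explanation, but I would want rescue by bath lactate before claiming that mechanism, and recordings in living animals before claiming the same change during behaviour.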